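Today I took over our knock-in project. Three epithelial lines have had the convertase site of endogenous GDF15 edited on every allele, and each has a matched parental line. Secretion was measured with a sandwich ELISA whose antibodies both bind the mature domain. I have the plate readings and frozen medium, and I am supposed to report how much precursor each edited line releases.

This ELISA can see both forms, so calling its signal precursor assumes that the edit stops all cutting. Genotyping cannot tell me that, because each line brings its own proteases. The R193A mutant still gives mature-sized GDF15 in Caco-2 despite working in SW480. The proposed backup at residues 209–212 is untested, and I cannot predict whether our lines escape too.

I will first mark every pair of arginines separated by two residues across the full precursor. Most importantly, I will separate the forms by size in medium from each edited and parental line, including SW480 expressing the mutant as a reference. Lysates would look uncleaved either way. On a reducing blot, I expect precursor near 35–40 kDa and any mature product near 12–15 kDa. I will compare mature/(mature + precursor) within each pair, remembering that matrix-bound precursor is missed.

If the small band persists, I will try convertase and metalloproteinase inhibitors separately and seek its N-terminus. Only where it is negligible will I label the ELISA signal as precursor.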